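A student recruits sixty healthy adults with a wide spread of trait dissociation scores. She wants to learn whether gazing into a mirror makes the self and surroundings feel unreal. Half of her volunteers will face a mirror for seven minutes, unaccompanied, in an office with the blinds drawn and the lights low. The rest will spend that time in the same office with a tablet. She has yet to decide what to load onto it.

1. What would most people load first, and why is it a poor choice?

They would choose a nature video. Solitary, passive viewing in dim light itself raises depersonalization/derealization in average and high dissociators, masking the mirror's effect.

2. What should she load?

She should load a neutral factual article, to be read for seven minutes under identical conditions. Reading appears to produce little detachment, though absorption may increase.

3. How can she tell whether it worked?

Because support is limited, she should compare readers' detachment before and after at low, average, and high trait scores.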